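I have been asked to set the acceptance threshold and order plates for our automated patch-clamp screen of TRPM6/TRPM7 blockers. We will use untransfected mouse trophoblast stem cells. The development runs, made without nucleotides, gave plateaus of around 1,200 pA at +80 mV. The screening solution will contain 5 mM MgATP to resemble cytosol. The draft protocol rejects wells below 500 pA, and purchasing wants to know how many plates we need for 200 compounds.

The plate count depends on how many wells pass, so I first need the amplitude in the screening solution. I could carry over 1,200 pA if these channels behaved like overexpressed heteromers, which reportedly resist MgATP. Native ones are only partly protected, with half-inhibition near 3.2 mM with TRPM6 and 1.5 mM without it.

That gives me 1,200 / (1 + (5/3.2)^1.8), or about 370 pA. A typical healthy well would fail the draft threshold, and I would be selecting unusually large or leaky cells. Matching free Mg2+ will not rescue this, because MgATP inhibits separately.

Dropping to 2 mM would give about 840 pA and still lie at the low end of the cytosolic range. I will propose that. If the team needs 5 mM, we must accept a lower threshold and probably more replicates, since noise will take a bigger share.

My figures are only calculated, so I will run nucleotide-free and candidate solutions side by side at matched free Mg2+, reading around 400 seconds. The threshold, pass rate and plate order will all come from the chosen solution's amplitudes and variance.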